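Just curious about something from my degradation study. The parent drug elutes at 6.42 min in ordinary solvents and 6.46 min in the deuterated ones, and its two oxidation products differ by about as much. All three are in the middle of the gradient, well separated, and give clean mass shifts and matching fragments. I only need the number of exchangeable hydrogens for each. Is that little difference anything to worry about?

No, a difference of 0.04 min is nothing to worry about. Deuterated solvents differ slightly from ordinary ones in viscosity and hydrogen bonding, and acid dissociation changes a little too, so small retention shifts are expected. Even a fresh batch of ordinary mobile phase can move a peak by two or three seconds.

All three compounds move by about the same amount, remain well separated and give matching fragments, so you can be confident that you are pairing the right peaks. The number of exchangeable hydrogens comes from the mass shift, and retention time doesn't enter into it.

Divide each mass shift by 1.0063, then allow for the ion type. For a singly charged ion, subtract one in positive mode if you are comparing [M+H]+ with [M+D]+, because the added deuteron accounts for one unit. Add one for a deprotonated ion in negative mode, and make no correction for a sodium adduct.

Comparing each product with the parent may also tell you something about the oxidation. An added oxygen with one extra exchangeable hydrogen suggests hydroxylation, while an unchanged count points towards an N-oxide, sulfoxide or epoxide. You can go ahead with the data you have.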